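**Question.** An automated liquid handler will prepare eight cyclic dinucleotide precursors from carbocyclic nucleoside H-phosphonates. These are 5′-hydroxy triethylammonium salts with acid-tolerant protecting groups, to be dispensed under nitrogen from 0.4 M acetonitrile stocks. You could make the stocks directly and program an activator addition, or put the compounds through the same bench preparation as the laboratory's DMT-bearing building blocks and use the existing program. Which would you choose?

**Model answer.** The first option removes a preparation that appears redundant. Before accepting such a saving, one must account for everything the preparation delivers, since a reaction performed to remove one group may also change how the material dissolves.

For DMT-bearing blocks, the preparation is dichloroacetic acid followed by pyridine. Without it, a nucleoside triethylammonium H-phosphonate can remain mostly undissolved in acetonitrile and couple badly, even with extra pyridinium trifluoroacetate or with ethylthiotetrazole. This is only a possibility for the carbocyclic series, but a robot drawing from a suspension would deliver too little, and the least soluble analogues would be recorded as the least reactive.

I would choose the second option. The treatment is worth retaining without a DMT group because it can bring the H-phosphonate into solution and let it couple with no separate activator. Residual pyridinium dichloroacetate probably does the activating.

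Per mmol of salt, use 12 mL of dichloromethane, 10 mmol of water and 12 mL of 6% dichloroacetic acid in dichloromethane. Quench after 10 minutes with 18 mmol of pyridine, evaporate, and co-evaporate three times with anhydrous acetonitrile, with no extraction. Inspect each 0.4 M stock for solid before loading it. Then run one small coupling at 0.1 M with 1.3 equivalents of amidite, and check for a phosphite triester near 140 ppm before starting the set.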